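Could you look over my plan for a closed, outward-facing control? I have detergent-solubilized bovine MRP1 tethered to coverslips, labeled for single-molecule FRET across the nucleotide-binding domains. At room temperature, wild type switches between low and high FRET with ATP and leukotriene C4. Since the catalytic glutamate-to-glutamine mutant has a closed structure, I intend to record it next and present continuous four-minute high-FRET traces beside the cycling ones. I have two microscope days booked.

Expect that mutant to reopen after roughly half a minute, much like wild type. Wild type stays closed for about 1/k_hydrolysis + 1/k_reopening, and the mutant for 1/k_reverse, the time needed to undo closure. When hydrolysis is quick and the opening rates are similar, the mutation buys nothing. It can be closed most of the time, explaining the structure, yet almost never last four minutes.

On day one, compare it with wild type, both with and without 1 mM orthovanadate. Maintain 5 mM Mg-ATP and 10 µM leukotriene C4 throughout, and measure each closed fraction once it stabilizes. Vanadate raises MRP1's closed occupancy, but you still need to establish its lifetime.

On day two, lengthen the frames and dim the laser until the dyes outlive your four-minute target. Report molecules that never close and omit them from kinetics. Count reversible FRET drops as openings and permanent signal loss as bleaching. For dwells ending either way, use 1/τ_closed = 1/τ_observed − k_bleach.

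A usable trap must clearly beat untreated wild type. You need about 350 seconds for half the closures to span four minutes. Otherwise, show shorter segments and state their duration.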